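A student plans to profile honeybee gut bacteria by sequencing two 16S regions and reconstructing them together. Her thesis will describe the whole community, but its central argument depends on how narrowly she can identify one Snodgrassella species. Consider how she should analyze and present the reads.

**Must two regions resolve her target best?**

No. In mock communities, combining two improves average resolution but leaves a substantial minority of species worse resolved than by their better region. She should not assume bee bacteria all benefit.

**What should she calculate?**

She should reconstruct each region separately and both jointly, with identical reads, references and filters, then calculate ambiguity, exp(Shannon entropy), over all the target's candidate sequences.

**What belongs in the thesis?**

She should present the joint community profile, with all three Snodgrassella ambiguities side by side.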